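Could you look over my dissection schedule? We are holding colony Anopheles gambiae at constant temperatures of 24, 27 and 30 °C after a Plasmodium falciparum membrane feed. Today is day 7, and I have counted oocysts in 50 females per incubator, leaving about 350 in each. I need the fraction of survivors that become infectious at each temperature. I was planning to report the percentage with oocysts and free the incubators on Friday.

Please keep those cages, because heat goes on damaging infections after oocysts appear. At 24 and 27 °C, nearly all infected females should develop gland sporozoites. At 30 °C, expect only about one in seven to do so, which would make your reported figure roughly sevenfold too high.

Start dissecting glands tomorrow, taking about 20 females daily per incubator and about 30 at the hottest setting, where positives will be scarce. Continue until prevalence levels off. Development at 30 °C should be mostly complete around day 11, but sample beyond that, and allow longer for the cooler cages. A low value that keeps climbing means delay, while a low, flat one means failure.

For each incubator, divide plateau gland prevalence by oocyst prevalence. This is the conversion probability. Bootstrap both samples for its interval, and report establishment, conversion and timing separately. The plateau is the infectious fraction you wanted. Keep deaths in a separate analysis.

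The evidence for the size of the drop at 30 °C is thin, so repeat the feed, adding 28 and 29 °C if possible.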